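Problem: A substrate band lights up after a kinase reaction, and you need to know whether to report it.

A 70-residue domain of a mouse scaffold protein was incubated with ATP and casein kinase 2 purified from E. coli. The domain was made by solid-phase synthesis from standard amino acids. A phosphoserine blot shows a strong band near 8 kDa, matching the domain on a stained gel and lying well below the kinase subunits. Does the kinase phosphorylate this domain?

The band very probably means what it appears to mean, and routine controls will settle it.

Extra care is needed when the substrate has been expressed in E. coli. Bacterial kinases can phosphorylate serine, threonine and tyrosine even in a eukaryotic protein with no kinase domain, and phosphatase may fail to remove the signal. Blots and site maps of such material need a measured baseline from the same preparation.

Your substrate, however, was assembled chemically from unmodified amino acids. It has never been inside a cell and entered the reaction without phosphate. There is no reason to dephosphorylate it or map its starting sites, so proceed as usual.

1. Repeat the complete reaction alongside one without kinase and one without ATP. These show whether the antibody binds the unmodified domain and whether the signal needs a phosphate donor.

2. Include a reaction without substrate, to check that nothing in the enzyme stock produces a band near 8 kDa.

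3. Include an inactive version of the kinase, purified in the same way, to check that the activity belongs to your enzyme.

4. Load equal amounts of the domain, use a membrane that retains small proteins, and confirm transfer with a total-protein stain.

5. Record an unsaturated exposure. If you need numbers, divide each phosphoserine signal by the amount of domain in its lane.

6. Repeat the experiment with independently assembled reactions.

If the band appears reproducibly and only in the complete reaction, report that the kinase phosphorylates the domain in vitro. To locate the residues, submit the product for mass spectrometry. Confidently localised sites can be attributed to the reaction, although their use in mouse cells remains a separate question.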